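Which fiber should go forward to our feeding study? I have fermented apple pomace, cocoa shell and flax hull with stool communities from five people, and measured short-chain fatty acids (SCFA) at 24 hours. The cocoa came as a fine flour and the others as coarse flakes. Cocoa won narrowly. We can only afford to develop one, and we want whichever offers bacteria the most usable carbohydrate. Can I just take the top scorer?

Not yet, because your winner is also your finest material. Particles can increase SCFA a little without being eaten, and smaller ones do more. This can show even after 24 hours in 5% dissolved glucose, and it could decide a close ranking. It has not held in every laboratory, so find out whether it does in yours.

Get washed inert beads sized like your flour and flakes, and test several amounts spanning 0 to 500 mg per 2 mL. Crucially, put identical fermentable sugar in bead and no-bead tubes, since a starved culture tells you little. Try both 5% glucose and a dose yielding about as much SCFA as your fibers. Keep your donors and incubation unchanged, then fit SCFA ~ bead size + bead mass + (1 | donor). With glass, also check pH with and without inoculum and try another material, as alkali can leach.

Judge the bead size gap at a surface area near that of your fibers. The comparison is rough, but if the gap rivals cocoa's lead, mill all three alike and rerank them before choosing.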